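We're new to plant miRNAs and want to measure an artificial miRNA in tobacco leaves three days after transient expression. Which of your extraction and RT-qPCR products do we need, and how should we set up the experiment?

I don't sell products, but you need only TRIzol or an equivalent, RNase-free DNase, RNase inhibitor, a reverse transcriptase such as SuperScript III, a SYBR Green master mix and ordinary oligos. For stem-loop RT-qPCR, order an RT primer and forward primer specific to your miRNA, plus a universal reverse primer, following Varkonyi-Gasic and colleagues (2007, Plant Methods). A custom TaqMan small RNA assay costs more but saves design work. Avoid poly(A) tailing kits, because plant miRNAs are methylated at the 3' end and tail poorly.

Assuming you are using Agrobacterium, infiltrate young, expanded leaves at an OD600 of about 0.5. Use at least four plants, with your construct and an unrelated artificial miRNA or empty vector on opposite halves of the same leaf. Outline the patches with a marker so you can find them later, and leave out p19, which binds small RNA duplexes.

On day three, freeze 50 to 100 mg from each patch in liquid nitrogen, grind it frozen and extract with 1 mL of TRIzol. Columns also work if the protocol retains small RNAs. Treat with DNase, since the leaves contain plenty of construct DNA, which the assay may read as miRNA. Digest 5 µg of RNA with 4 units of DNase I and 40 units of RNase inhibitor in 20 µL of 1× buffer for one hour at 37°C. Add EDTA to 5 mM, heat at 75°C for 10 minutes and chill.

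Use 100 ng of RNA per reaction with 50 nM stem-loop primer. Incubate at 16°C for 30 minutes, run 60 cycles of 30°C for 30 seconds, 42°C for 30 seconds and 50°C for one second, then inactivate at 85°C for five minutes. Put 1 µL into each of three qPCR wells and run 40 cycles with annealing at 60°C, followed by a melt curve. Normalize to U6 or a stable miRNA such as miR159, each with its own RT primer.

Include no-RT and water controls, plus a dilution series of the synthetic miRNA, handled well away from your samples. Signal from DNA can depend on RT and escape the no-RT control, so check the digestion once by running control leaf RNA spiked with your plasmid, with and without DNase. Report copies per nanogram, because fold change over a negative control means little. If the signal is weak, check infiltration with a GFP construct, then use a northern blot to look for the 21-nucleotide product.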